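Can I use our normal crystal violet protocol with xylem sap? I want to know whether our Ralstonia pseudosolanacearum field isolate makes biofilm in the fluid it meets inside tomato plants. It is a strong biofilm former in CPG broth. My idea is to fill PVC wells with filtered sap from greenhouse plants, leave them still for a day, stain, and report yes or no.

The usual approach is to replace the broth and change nothing else, and its flaw is that a "no" may be false. Ralstonia can form poor biofilm in tomato sap on PVC, and just microcolonies on glass. The surface is one limit: for one strain, coating glass with carboxymethyl cellulose–dopamine gives roughly six times the coverage in the same sap.

Run sap and CPG on bare wells first, measuring growth too. Plenty of biofilm in sap settles your question.

If there is little, allow a week to prepare the conjugate, and switch to glass, since the benefit isn't established on PVC. Dissolve the conjugate in water at 20 mg/mL, add 20 µL of 1 M NaOH per mL, coat overnight at 37°C, and rinse three times. Grow your isolate in sap on coated and bare glass from OD600 0.1 for 24 hours at 28°C. Stain, score at least ten fields each, and subtract matching cell-free blanks in case the coating retains dye.

Adopt the coating if corrected coverage rises. If it doesn't, look into nutrients, time and flow before reporting "no".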